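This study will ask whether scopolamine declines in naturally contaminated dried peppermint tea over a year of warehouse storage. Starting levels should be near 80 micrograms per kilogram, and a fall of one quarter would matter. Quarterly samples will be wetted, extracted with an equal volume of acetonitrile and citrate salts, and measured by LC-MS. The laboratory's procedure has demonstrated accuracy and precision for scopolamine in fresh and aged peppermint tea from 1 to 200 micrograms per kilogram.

Apply the existing procedure unchanged at every time point, including its wetting step. A storage trend is interpretable only if the measurements remain comparable throughout the year.

For a newly developed citrate QuEChERS assay, we would begin without water, since tropane alkaloids spiked into dried herbal tea respond less strongly after equal-volume wet extraction than after acetonitrile alone. Here, performance is already established for the analyte in both fresh and aged material. A decline of one quarter would leave about 60 micrograms per kilogram, comfortably within the working range, so the study has no need of extra signal.

At baseline and each quarter, we will homogenize independent packs and analyze duplicate portions from each. Every batch will carry the prescribed calibration, blank and control samples, and failed batches will be repeated. Duplicates will be averaged so that the pack is the unit of analysis. We will regress log concentration on storage time and report the twelve-month percentage change with its confidence interval. All of these measurements will use the hydrated method as written.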